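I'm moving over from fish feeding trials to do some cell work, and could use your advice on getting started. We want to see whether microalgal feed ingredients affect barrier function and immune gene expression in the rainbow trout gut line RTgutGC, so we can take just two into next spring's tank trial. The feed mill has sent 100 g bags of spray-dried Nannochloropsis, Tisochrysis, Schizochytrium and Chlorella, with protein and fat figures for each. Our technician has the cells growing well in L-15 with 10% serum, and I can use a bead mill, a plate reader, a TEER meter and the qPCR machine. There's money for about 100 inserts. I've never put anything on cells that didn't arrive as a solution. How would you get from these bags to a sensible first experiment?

I'd wash each powder, make a bead-milled extract and find tolerated doses in 96-well plates before using any inserts.

1. Wash twice by suspending gently at 100 mg/mL in serum-free L-15 and pelleting slowly. Residues, possibly growth-medium salts, can make a good ingredient look toxic. Check the washes for leaked protein and pigment.
2. Mill at 20 mg/mL in L-15 with 0.5 mm beads, for six one-minute bursts with ice between. Check breakage microscopically, as Nannochloropsis and Chlorella are tough.
3. Spin at 200 g for 10 minutes and freeze aliquots at −80 °C. Filtering can remove lipids, so use antibiotics and watch for contamination. Process an algae-free blank too.
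4. Test 0.001 to 2 mg/mL, as starting powder, for 24 and 72 hours. Include unwashed extracts, since fish eat the whole powder. Rinse, then read viability with resazurin. Choose two doses of each washed extract retaining 90% viability, keeping serum constant throughout.
5. Seed 0.4 µm inserts at about 60,000 cells/cm² and grow for three to four weeks at 19 °C. TEER of only 20 to 50 Ω·cm² is normal.
6. Dose apically with the eight treatments, the blank and an LPS control (10 µg/mL). Triplicates across three runs use 90 inserts, leaving ten for cell-free blanks and EDTA barrier disruption controls.
7. Read TEER before dosing and at 24 hours, then harvest for il1b, il8, tnfa, ZO-1 and two reference genes.

These extracts can miss much of the fat, which particularly undersells Schizochytrium. If lipids are your interest, also screen ethanol extracts in ordinary plates, at 0.1% final solvent. Take forward the two algae giving repeatable immune responses without lowering TEER.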